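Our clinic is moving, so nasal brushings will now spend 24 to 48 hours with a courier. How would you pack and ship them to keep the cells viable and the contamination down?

Ship them submerged in antibiotic medium at 2 to 8°C, never frozen. Most should still grow after 48 hours, though overnight is better.

1. Have patients blow their nose first, and avoid sampling during infections.
2. Put the brush straight into a screw-cap tube with 5 mL of HEPES-buffered Advanced DMEM/F12, 100 µg/mL Primocin and 10 µM Y-27632. For CF donors, add antibiotics matched to their cultures.
3. Triple-pack with absorbent, as UN3373 where applicable, using refrigerated gel packs padded away from the tubes.
4. Send Monday to Wednesday with a temperature logger.
5. On arrival, dislodge the cells, wash twice and plate immediately in two quarantined wells.

Trial a 48-hour shipment with paired volunteer brushings before moving. If growth suffers, freeze at the clinic in CryoStor CS10 and ship on dry ice.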